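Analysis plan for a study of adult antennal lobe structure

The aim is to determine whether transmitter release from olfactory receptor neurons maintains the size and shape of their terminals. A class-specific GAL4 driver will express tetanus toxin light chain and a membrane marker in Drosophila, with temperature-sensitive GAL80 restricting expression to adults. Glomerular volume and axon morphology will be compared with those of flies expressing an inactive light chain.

Induction temperature will be handled as a dose and kept as low as silencing allows. Full induction at 30°C for a week or longer risks direct toxin damage to axons, particularly in recently eclosed animals. Such damage would be confined to the active-toxin group, exactly like a true effect of silencing.

Both genotypes will therefore develop at 17°C and remain there for approximately eight adult days, a wait that lowers their susceptibility. They will then receive about four days at 27.5°C before dissection.

Since evidence for these settings is limited to one receptor neuron class, a pilot will vary age, temperature and duration. Masked images will be graded for beading, fragmentation and loss of axons, and projection neuron imaging will establish whether odor-evoked transmission is blocked. If injury is visible, we will delay, cool or shorten induction and recheck the block. The least intense effective schedule will be used throughout.

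The primary comparison will use raw volumes, as normalizing within genotype would erase the difference of interest. Findings will apply to mature adults only.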